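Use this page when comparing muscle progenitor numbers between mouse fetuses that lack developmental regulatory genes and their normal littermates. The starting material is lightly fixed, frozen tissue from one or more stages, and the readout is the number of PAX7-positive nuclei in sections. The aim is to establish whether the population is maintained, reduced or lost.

Counts arise when antibody signal lifts a nucleus above a detection threshold. A mutation that lowers PAX7 per cell can therefore hide a surviving population, even when littermates stain perfectly. Sensitivity must be established in the mutant itself.

1. Rehydrate adjacent 10–12 µm mutant sections in PBS. Choose sections containing muscle, such as the back in Six1/Six4 mutants, whose limbs have none to test.
2. Assign sections to citrate alone, acetone alone or both, because the best combination is unsettled. Include no-primary controls to identify background.
3. For citrate retrieval, heat at pH 6 and 95°C for 15 minutes to unmask epitopes, then cool for 20 minutes.
4. **For acetone treatment, immerse at −20°C for 10 minutes, then air-dry for 10 minutes.** This permeabilization can reveal weak nuclei missed with citrate and Triton. The evidence is narrow and qualitative, and acetone can harm epitopes and fluorescent reporters, so judge it on your own slides.
5. Block in 5% horse serum with 0.5% Triton for 1–3 hours at room temperature to limit nonspecific binding.
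6. Incubate with primary antibody overnight at 4°C, then secondary for 45–60 minutes at room temperature. Include a myosin stain to outline muscle.
7. Select the treatment with the best specific nuclear signal in mutants and run both genotypes with it. Selecting on controls would say little about dim cells.
8. Normalize counts to muscle area, since smaller muscles hold fewer cells. Report intensity separately, comparing it only under identical processing.
9. Before accepting a zero, demonstrate detection in mutants at a stage or site where progenitors persist. Check MYOD and myogenin, or a lineage reporter, because cells may have differentiated or merely lost PAX7. Until then, state only that no positive cells were detected under these conditions.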